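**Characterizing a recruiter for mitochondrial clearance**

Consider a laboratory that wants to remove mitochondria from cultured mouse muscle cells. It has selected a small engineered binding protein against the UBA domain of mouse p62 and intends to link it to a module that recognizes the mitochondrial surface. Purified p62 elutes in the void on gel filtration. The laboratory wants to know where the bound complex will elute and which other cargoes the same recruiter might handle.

Both answers depend on whether p62 remains assembled. Polymerization occurs through the N-terminal PB1 domain, so a C-terminal binder might seem only to add weight. However, a nanobody bound at the UBA domain can disrupt the oligomers, causing p62 to elute far later, near a PB1 mutant. The evidence is limited to one nanobody and the mechanism is unknown, so each new binder must be tested.

Begin by running wild-type p62 and the assembly-defective K7A/D69A mutant separately. Their measured positions bracket the likely shift, whereas globular standards are unreliable for partly disordered proteins. Run the binder alone, then titrate it against constant p62 until it is in excess over subunits and its free concentration is well above the dissociation constant.

Collect continuously from the void through the free-binder peak. Give priority to the mutant's position and the fractions just before it, which allow for the binder's mass. On gels, reappearance of the lost p62 at full length separates disassembly from precipitation and proteolysis. It does not demonstrate monomers.

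Confirm the result by counting large particles in negative-stain electron micrographs. Also count p62 puncta in binder-expressing cells with and without bafilomycin A1. A reduction that persists during lysosomal blockade is hard to attribute to faster turnover, although ubiquitin competition remains possible.

Cargo range follows from the need to concentrate LC3-interacting motifs. Either the receptor oligomerizes or the target gathers many receptors. A disruptive binder may therefore clear mitochondria yet fail on soluble proteins, and even on some multimers, because the required density is unknown. Compare soluble, oligomeric and organelle-bound mCherry-GFP reporters for red-only puncta and protein loss. Include a direct fusion of p62 to the targeting module, and establish dependence on p62 and ATG5. Extending the system to soluble cargo calls for a binder that preserves oligomers.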